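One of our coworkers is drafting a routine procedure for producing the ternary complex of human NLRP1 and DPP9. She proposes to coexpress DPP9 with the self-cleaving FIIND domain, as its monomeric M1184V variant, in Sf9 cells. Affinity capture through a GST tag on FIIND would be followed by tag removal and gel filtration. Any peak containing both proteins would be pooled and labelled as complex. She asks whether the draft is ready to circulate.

The draft needs another ingredient and a better acceptance test. As written, it can pass both of its checkpoints without delivering the product. DPP9 is captured with FIIND and shares its fractions, but the pool reads as essentially DPP9 dimer on SEC–MALS. The assembly requires a second, free UPA, and FIIND does not furnish enough under these conditions, despite cleaving itself.

She should express SUMO–UPA in the same cells. With SUMO placed immediately before residue 1213, cellular proteases generate UPA with its natural N-terminus, and the resulting complex holds together through analysis.

Her purification can stay as it is, but the label should depend on mass. Pooled fractions should be reinjected for SEC–MALS, where the complex appears at roughly 250 kDa in the front of a double peak. A value around 200 kDa identifies unaccompanied DPP9.

Experience with this preparation is mixed across labs, so her first run should include a small culture lacking SUMO–UPA. Only a heavier species of verified composition from that culture would justify omitting it. She should circulate the procedure with SUMO–UPA as standard.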